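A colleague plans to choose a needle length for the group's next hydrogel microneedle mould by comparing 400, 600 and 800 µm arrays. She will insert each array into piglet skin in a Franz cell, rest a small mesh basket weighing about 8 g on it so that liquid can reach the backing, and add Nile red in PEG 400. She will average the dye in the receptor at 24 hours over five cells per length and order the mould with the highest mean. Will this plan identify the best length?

The ranking depends on the arrays staying in the skin, and the basket cannot be trusted to keep them there. Under PEG 400, a light, loose weight can leave some arrays displaced and unswollen, probably because the needles come out before they swell. PEG 400 does not swell the hydrogel and carries little across skin unaided, so those cells deliver almost nothing while their neighbours work well. Two such cells out of five would cut a mean by about 40 percent and could put the best length last. A solid steel weight is no answer, as it keeps liquid from the array.

She should settle the restraint before comparing lengths.

1. Set up several cells with the basket and several with a clamped grid, including all three lengths and inserting every array in the same way.
2. For the grid cells, place a 0.5 mm steel spacer ring around the inserted array to leave room for swelling. Cover it with a rigid steel grid, 28 mm across and 0.5 mm thick, with about 60 mm² open as round holes or a cross. These dimensions are a starting point for her arrays.
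3. Clamp the grid between the donor chamber and the skin, then add 1 mL of dye solution.
4. At 24 hours, dismantle each cell and record whether the needles are still embedded. An imprint on the skin is not enough, since displaced arrays leave one too.

A grid fitted this way keeps most arrays in place, but she needs the pilot to tell whether it improves on her basket. In the main comparison she should inspect every cell again, report loose arrays separately for each length, and keep their zeros out of the delivery means.

If every basket array stays embedded, she can keep the basket. Otherwise she should switch to the grid if it holds more reliably, and order the mould only after ranking lengths from embedded arrays.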